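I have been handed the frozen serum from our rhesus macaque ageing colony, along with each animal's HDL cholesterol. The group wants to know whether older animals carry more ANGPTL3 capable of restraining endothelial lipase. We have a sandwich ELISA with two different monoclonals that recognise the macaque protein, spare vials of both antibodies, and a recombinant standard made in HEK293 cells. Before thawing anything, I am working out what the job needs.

What does my ELISA count? Only trimerised ANGPTL3 appears to inhibit the lipase. My cell-made standard should be mostly trimer, but in human serum full-length monomer seems to dominate, and two different antibodies detect both. If macaques are similar, I would overstate the active pool more than twofold. The human evidence is limited, so I must check this species myself.

I will split one N-terminal monoclonal, biotinylating half for capture and labelling half for detection. A monomer's single epitope is then occupied, leaving only oligomers to give signal. I will calibrate with wild-type macaque protein confirmed as trimer by blue native PAGE.

Next I will run pooled serum over Superdex 200, looking for one early trimer peak and a larger, overlapping peak seen only by the ordinary ELISA. Spiked wild type should raise the first, and a trimerisation-defective mutant the second. Immunoprecipitation and a native gel will establish whether that second peak is monomer. After checking ANGPTL3/8 cross-reactivity, I can compare trimers across ages in fasted animals, reporting totals alongside.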